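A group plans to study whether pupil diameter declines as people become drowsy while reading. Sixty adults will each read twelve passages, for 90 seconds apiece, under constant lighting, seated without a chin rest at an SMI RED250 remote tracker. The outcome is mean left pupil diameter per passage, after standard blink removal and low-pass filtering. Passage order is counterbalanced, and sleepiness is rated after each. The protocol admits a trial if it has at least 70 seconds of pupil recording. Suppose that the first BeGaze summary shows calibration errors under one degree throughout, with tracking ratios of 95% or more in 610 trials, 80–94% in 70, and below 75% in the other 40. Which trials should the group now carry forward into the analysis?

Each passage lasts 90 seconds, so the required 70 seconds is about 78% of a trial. It is tempting to compare that directly with the tracking ratios, but first I need to know what the software counts as lost. The protocol requires actual diameters from the left eye, and a gaze summary need not measure that. Good calibration says nothing about gaps either.

Reasoning takes me only as far as that doubt. The rest comes from limited experimental testing of this system: its ratio does not penalize samples labelled as blinks, and it can give that label to signal loss lasting many seconds. Even a nearly perfect ratio can therefore accompany well under 70 seconds of pupil data. The typical shortfall is not well established, but sleepy people with unsupported heads have plenty of opportunity for long gaps.

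No band should be admitted on this summary. For every trial, the group should count the raw left-eye samples that have a nonzero diameter and no blink label, divide by the sampling rate, and carry forward the trials reaching 70 seconds. They should report the sleepiness ratings of those that fail, since the losses may cluster in the drowsiest moments. I am confident in that procedure, while the number retained remains unknown and could be well below 680.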